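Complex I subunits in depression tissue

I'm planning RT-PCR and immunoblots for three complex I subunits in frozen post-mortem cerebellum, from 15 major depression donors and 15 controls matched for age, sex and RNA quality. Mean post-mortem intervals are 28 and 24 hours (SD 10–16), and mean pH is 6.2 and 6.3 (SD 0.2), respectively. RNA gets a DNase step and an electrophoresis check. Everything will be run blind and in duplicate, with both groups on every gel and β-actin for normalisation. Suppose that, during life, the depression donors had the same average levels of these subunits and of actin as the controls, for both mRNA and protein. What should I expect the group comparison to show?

The depression tissue is slightly more acidic and has a slightly longer post-mortem delay, and mitochondrial transcripts tend to be lower in low-pH brain. Could that create an apparent deficit? The gaps are only 0.1 pH unit and four hours, about half and a third of a standard deviation, so the groups overlap extensively. Even if pH correlated with subunit level at 0.5, it would shift the group mean by roughly a quarter of a standard deviation, whereas 15 donors per group need about three quarters to reach significance. Four extra hours after a day's delay should add little. RNA quality is also matched, and actin normalisation cancels any loss shared by target and reference.

You should therefore expect no significant group difference in any of the three subunits, for either mRNA or protein. Depression-to-control ratios should lie near 1, with considerable donor scatter and overlapping distributions. Individual means will fall a little above or below control through sampling, and with six comparisons an occasional uncorrected p below 0.05 can arise by chance.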